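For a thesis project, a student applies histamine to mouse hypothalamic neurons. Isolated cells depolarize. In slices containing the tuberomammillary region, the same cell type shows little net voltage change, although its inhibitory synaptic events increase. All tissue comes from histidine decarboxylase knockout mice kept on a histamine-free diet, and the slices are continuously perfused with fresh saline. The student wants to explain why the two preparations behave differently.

**1. Most people would first block inhibitory transmission. Is that the right choice here?**

Yes. The competing concern arises when tissue continuously releases the substance being tested. Its own supply can saturate the response, so a dose that works on isolated cells adds almost nothing. In that situation, one should suppress production and repeat the dose before invoking the circuit.

The tuberomammillary region normally makes histamine, but these mice lack the necessary enzyme and receive none in their food. A synthesis inhibitor would have nothing to suppress. Opposing synaptic input is a reasonable first hypothesis.

**2. How should the student carry out the experiment?**

First, identify the receptor behind the inhibitory events, for example by seeing whether the GABA-A antagonist gabazine abolishes them. Second, verify that isolated cells still respond to histamine in that antagonist. Third, assign slices to antagonist or vehicle for equal periods, let the recordings stabilize, and bring the cells to similar starting voltages. Fourth, apply the histamine concentration used on isolated cells and read the potential between spikes at preset times, such as 30 seconds and 3 minutes. Finally, subtract each cell's starting potential and compare the changes directly between groups.

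A selective antagonist is preferable to cadmium or low-calcium saline, which also alter the recorded cell's own calcium-dependent currents.

**3. What would the outcome allow the student to conclude?**

If the antagonist reveals a depolarization approaching that of isolated cells, the ordinary reading holds: histamine excites the neuron directly while recruiting inhibition that offsets the excitation. Partial recovery suggests that inhibition explains part of the gap. The rise in synaptic events could not establish this alone, because more events need not shift the baseline. If there is no recovery, the student should examine other inhibitory receptors, histamine's access to the cells, and changes caused by isolation.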